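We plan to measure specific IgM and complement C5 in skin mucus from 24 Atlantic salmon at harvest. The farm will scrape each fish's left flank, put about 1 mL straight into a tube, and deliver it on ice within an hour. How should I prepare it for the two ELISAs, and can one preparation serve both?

**Best answer:** One will do, though it's sensible to ask whenever different molecules share a collection route. Porous materials can hold back particular proteins, probably by binding them, so the recovered liquid understates those proteins. With blotted salmon mucus, wipes lose C5, gauze loses specific IgM and cotton loses both, which is why absorbents are chosen per analyte against a no-absorbent control.

That loss requires contact with an absorbent, and your mucus goes from scraper to tube. You have no material to select or test. Spin out the scales and debris at 4°C, divide each supernatant into aliquots, and freeze them at −80°C. Thaw one for each ELISA and run your usual standards.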